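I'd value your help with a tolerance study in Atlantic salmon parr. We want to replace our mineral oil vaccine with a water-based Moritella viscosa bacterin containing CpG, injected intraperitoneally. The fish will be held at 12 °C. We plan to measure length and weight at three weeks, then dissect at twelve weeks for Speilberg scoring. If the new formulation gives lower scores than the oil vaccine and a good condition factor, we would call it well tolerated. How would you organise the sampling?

What catches my eye is CpG in a water-based bacterin, with no fish opened until week twelve. In juvenile rainbow trout at 15 °C, Aeromonas salmonicida bacterin with CpG leaves most fish with fluid-distended abdomens at about three weeks, and the distension is gone by ten. The plain bacterin commonly leaves single pigment spots at that early stage. Speilberg scores are low in both cases, because the scale chiefly describes adhesions. How often this happens with your species, antigen and CpG isn't established, but your present schedule could easily miss it.

Here is the plan I would use.

1. Turn the three-week weighing into a dissection sampling as well, and keep your late one. This is the most important change.
2. Include buffer-injected and uninjected parr on each occasion, reared like the vaccinated groups. In trout, even buffer produces the occasional late pigment spot.
3. Have a colleague label the fish so that the examiner is blind to treatment.
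4. Enter external distension and fluid in the opened cavity as two distinct observations. None of your grades will capture them.
5. Take the Speilberg score, which will serve well for prominent adhesions from the oil vaccine. Add one grade for pigmentation and another for adhesions, from 0 (none) to 3 (extensive), looking closely at the fat beneath the injection site.
6. Read condition factor beside the fluid record. Distended trout have higher values, probably from the weight of the fluid, so a reacting fish can appear to be doing especially well.
7. Set the three-week CpG findings against those for buffer. More pigment or fluid at similarly low scores demonstrates a reaction outside the scale's reach.

Such a finding would not by itself make the new vaccine worse than mineral oil, which causes persistent adhesions in trout. Choose between your formulations with the early and late records of adhesions, pigment and fluid side by side.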